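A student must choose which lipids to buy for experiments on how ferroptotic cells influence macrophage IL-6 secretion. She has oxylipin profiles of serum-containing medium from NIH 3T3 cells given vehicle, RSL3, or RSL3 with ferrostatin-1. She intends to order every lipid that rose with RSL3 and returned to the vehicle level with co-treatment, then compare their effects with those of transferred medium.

1. Ferrostatin-1 appears only in combination with RSL3. Why does that matter for her order?

The drug can cut prostaglandin release from healthy cells, so a lipid could pass her filter while still responding fully to RSL3. How much it does so varies or is unknown across systems. She should repeat the profiling with a drug-only group and test the RSL3-by-drug interaction on log concentrations. Priority goes to lipids whose co-treated/drug-only ratio is about one and clearly below their RSL3/vehicle ratio. Those with similar ratios remain undecided.

2. Could a lipid on her list have risen without being released?

Yes. Living cells consume oxylipins from the medium, and dying cultures leave more behind. This can explain many apparent hits. She should incubate the same medium without cells for the same time, and count a lipid as released only when the RSL3 value exceeds both that control and vehicle.

3. Which control must carry over to the macrophages?

She must also transfer medium from cells given only ferrostatin-1. That condition can itself enhance stimulated IL-6 secretion, an effect she might otherwise credit to preventing ferroptosis.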